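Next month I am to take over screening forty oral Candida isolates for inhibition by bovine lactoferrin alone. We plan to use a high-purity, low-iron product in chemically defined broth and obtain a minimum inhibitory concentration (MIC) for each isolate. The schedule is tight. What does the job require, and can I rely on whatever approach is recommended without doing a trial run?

Some things I can take as settled. Loading active dairy powder to around 70% iron saturation removes its measurable activity alone. Low iron and high purity nevertheless don't ensure strength, since a pure product can trail dairy powder about eightfold after identical depletion. I can also trust the logic of comparing sources without knowing the cause of that gap, which remains unexplained.

What I can't take on trust is my own bottle. Too few products have been characterised to predict it, and a weak lot could make the whole collection look tolerant.

I therefore need replicated MICs beside a second, preferably known active, source in our broth with one of our isolates. Measurable agreement within replicate variation clears my lot. A clear mismatch means testing untreated, depleted and loaded portions of both together, reading iron effects within products and source effects between depleted portions. Citrate dialysis and ferric nitrilotriacetate loading are workable procedures, though I must still measure protein and iron afterwards.

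I'll make room for the two-source run before starting the screen.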